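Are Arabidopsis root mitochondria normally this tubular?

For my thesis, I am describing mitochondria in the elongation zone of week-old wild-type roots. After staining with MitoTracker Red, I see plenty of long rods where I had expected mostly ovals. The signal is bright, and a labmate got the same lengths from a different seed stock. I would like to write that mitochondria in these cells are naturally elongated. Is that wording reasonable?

Your data do not support "naturally" yet. This stain can yield bigger, longer mitochondria than you would see with a genetically encoded label. Your labmate used it too, so you could both be reproducing the same shift.

Get seeds of a stable matrix-targeted fluorescent protein line, grow them under your usual lighting, and image the same zone and cell layer with no stain. Base your description on those plants. If the rods persist, confirm them with an outer membrane line, because protein labels are not always neutral either.

Little is known about how large the dye effect is or why it happens, but you can measure it. Put half of a batch of reporter seedlings through your staining routine and half through the same routine minus dye. Analyze only the protein's channel, using fixed settings. Average the per-seedling medians, then work out 100 × (stained / mock − 1), with a confidence interval across seedlings. That is the percentage change due to staining.

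If you must submit first, write: "Mitochondria stained with MitoTracker Red were often rod-shaped, and these measurements may overestimate their native length."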